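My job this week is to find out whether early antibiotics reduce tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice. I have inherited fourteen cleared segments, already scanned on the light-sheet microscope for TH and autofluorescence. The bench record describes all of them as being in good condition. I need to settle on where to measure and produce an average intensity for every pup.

Good condition by eye cannot tell me whether outer muscle has peeled off with the myenteric plexus, which could mimic an antibiotic effect. Even micrographs barely show it. Working blind, I will first reconstruct 3D surfaces from both channels, turn them to find bare submucosa, and keep only wall where myenteric and submucosal plexuses are both complete. I will cut out bright incoming bundles by their course with TH showing, since autofluorescence outlines can include them. After excluding mucosa and lumen, I will divide summed raw TH by the volume left.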